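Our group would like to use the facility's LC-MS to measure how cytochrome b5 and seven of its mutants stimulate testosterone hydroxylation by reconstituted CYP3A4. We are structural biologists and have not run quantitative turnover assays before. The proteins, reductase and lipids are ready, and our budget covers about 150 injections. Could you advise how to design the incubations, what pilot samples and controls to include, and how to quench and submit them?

Your budget is enough to compare all eight b5 proteins by their initial rates of 6β-hydroxytestosterone formation, provided you run a pilot first.

1. Premix concentrated CYP3A4, reductase and b5 at about 1:2:1 with lipid for 20 minutes at room temperature. A common mixture is equal parts DLPC, DOPC and phosphatidylserine at 20 µg/mL final, with about 0.5 mM cholate. Keep the mixing order and detergent carryover identical, as CYP3A4 is sensitive to both.

2. Use 100 µL reactions containing 50 nM CYP3A4, 100 µM testosterone and 5 mM magnesium chloride in 100 mM potassium phosphate, pH 7.4, with at most 1% methanol. Warm to 37 °C and start with 1 mM NADPH.

3. Spend about 30 injections on the pilot, including standards. Test 3, 10 and 20 minutes with and without wild-type b5, then b5:P450 ratios from 0.25 to 4. Include no-NADPH and time-zero controls. Choose a linear time point with under 10% substrate consumption and a b5 ratio just below maximal stimulation.

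4. Run no b5, wild type and all seven mutants in duplicate on three days, reconstituting afresh each time. That takes 54 injections. Allow 30 more for blanks, quality controls and standards (roughly 0.05 to 20 µM in quenched reaction mixture), leaving about 35 for repeats or titrations.

5. Quench with 200 µL of cold acetonitrile containing internal standard, ideally deuterated 6β-hydroxytestosterone. Spin at 15,000 g for ten minutes and store the supernatants at −20 °C.

6. Submit about 100 µL per vial with a sample list and the buffer, lipid and detergent composition. Check standards and final solvent strength with us beforehand.

Report turnover and fold stimulation against each day's no-b5 control. Match b5 concentrations by haem absorbance, since poor haem loading can mimic a defect. If wild type barely stimulates, confirm it has its membrane anchor, then adjust lipid and reductase before testing mutants.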